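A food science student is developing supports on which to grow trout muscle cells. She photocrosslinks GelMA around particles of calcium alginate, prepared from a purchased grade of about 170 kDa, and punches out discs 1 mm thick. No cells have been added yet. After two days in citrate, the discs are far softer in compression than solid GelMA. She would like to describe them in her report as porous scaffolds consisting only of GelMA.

**1. Do her measurements justify that description?**

They do not. Citrate captures calcium, but the released alginate must still diffuse away, and chains this long are probably held back by the surrounding network. A disc with liquefied alginate in its pores can be about as soft as a cleared one.

**2. Which change would help most?**

She should reduce the chain length to approximately 16 kDa before forming particles. To do so, she stirs 20 mg/mL alginate in a covered vessel at 80 °C for three days, dialyzes it against water at a 3.5 kDa cutoff and freeze-dries it. New discs templated with this material then spend 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline and are rinsed before receiving cells.

**3. How can she tell whether it worked?**

Laboratories do not all get the same outcome, so she must look inside her own constructs. She should image pilots containing shortened or original fluorescein-labeled alginate before and after leaching. Loss of signal at the center supports clearance, although it cannot exclude traces. Thicker or denser supports need a fresh check.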